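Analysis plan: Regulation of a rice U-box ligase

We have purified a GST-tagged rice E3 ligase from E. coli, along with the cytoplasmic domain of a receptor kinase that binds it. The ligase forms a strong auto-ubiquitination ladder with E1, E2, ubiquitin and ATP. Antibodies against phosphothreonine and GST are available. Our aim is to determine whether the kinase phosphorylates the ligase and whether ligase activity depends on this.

Most people would first compare the ligase with and without kinase. However, bacterial kinases may already have phosphorylated and activated it, hiding any dependence. How often this happens is unknown, so we will check our preparation.

We will compare untreated ligase, mock-treated ligase, ligase treated with lambda phosphatase, and ligase rephosphorylated after phosphatase removal. For each, we will divide phosphothreonine signal by GST signal and assay equal amounts for auto-ubiquitination. Loss of both readouts, rescued by active but not kinase-dead kinase, will suggest that phosphorylation promotes activity. Activity surviving verified dephosphorylation will indicate independence in this assay.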